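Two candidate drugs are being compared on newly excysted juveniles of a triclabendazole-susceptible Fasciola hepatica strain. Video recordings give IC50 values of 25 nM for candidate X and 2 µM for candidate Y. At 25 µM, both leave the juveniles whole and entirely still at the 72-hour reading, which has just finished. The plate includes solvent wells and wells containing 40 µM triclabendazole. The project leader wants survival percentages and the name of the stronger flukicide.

**1. Do the recordings show 0% survival, with X as the stronger flukicide?**

They show neither. Paralysis and death look alike on video, and a completely immobile juvenile can keep intact membranes and active enzymes for days, even at about a thousand times the motility IC50. Calling these animals dead could mean reporting no survivors when most are alive. X inhibits movement more potently, but Y might kill more. Another round of filming would leave the question open.

**2. What should be done with the plate?**

First, express movement relative to the 72-hour solvent wells, because control activity changes over time. Immediately wash the same juveniles three times with phosphate-buffered saline at 37°C. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, incubate for 20 minutes at 37°C in the dark, and image both fluorescence channels.

Confirm that the solvent controls are green and the triclabendazole controls are red. Score green animals with no red as viable, and red animals with no green as dead, listing ambiguous ones separately. For each candidate and dose, calculate 100 × viable juveniles / juveniles examined. Compare killing at matched doses using the staining counts.

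**3. What can the project leader be told?**

Give her the counts, replicates and viability percentages separately from the IC50 values, which must be labelled as motility inhibition. Still, green animals are "immobilised but viable at 72 hours". Whether they can recover requires drug washout and further culture, and staining does not establish infectivity. Use "flukicidal" only where death was confirmed.

If the plate cannot be stained, report that no juveniles moved, enter survival as "not determined", and recommend a run with staining. Evidence on how many immobile juveniles survive is thin and supplies no correction factor, so the percentages must come from testing these candidates directly.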